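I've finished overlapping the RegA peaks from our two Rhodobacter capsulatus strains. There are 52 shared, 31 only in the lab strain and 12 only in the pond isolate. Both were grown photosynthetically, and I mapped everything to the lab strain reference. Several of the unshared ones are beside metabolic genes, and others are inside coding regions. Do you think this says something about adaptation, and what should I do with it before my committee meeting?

It might, but the overlap alone doesn't support adaptation yet. The excess of lab strain peaks is just what mapping to the lab reference could produce, and peaks near the calling threshold often look strain specific. RegA regulates many metabolic genes anyway, and peaks inside coding regions are common in bacterial ChIP, so neither observation is evidence by itself.

Before the meeting, I'd do the following, in this order:

1. Check the pond isolate's input coverage at the 31 lab-only sites. Missing coverage suggests absent or divergent DNA. Map to the isolate's own assembly if you have one, or assemble a draft from its input reads, which also reveals sites the lab reference lacks.
2. Compare signal at all 95 sites, restricting the test to regions present in both strains. Count reads in matched windows and use DiffBind or DESeq2 if you have biological replicates. Without replicates, show a scatterplot and call it exploratory. Generally weaker signal in one strain suggests a difference in IP efficiency or RegA activation. Plot promoter and non-promoter sites separately, because lower phosphorylation can weaken promoter peaks while adding peaks elsewhere. That could leave unshared sites in both strains even at equal RegA levels, so more peaks needn't mean more activity.
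3. Inspect the 43 unshared peaks in a browser. Sort them into absent sequence, weak signal below threshold and convincing differences. Be wary of peaks over rRNA, tRNA and other highly transcribed genes, which are frequent artefacts.
4. Align the sequences under the convincing differences. A change in a likely RegA site that tracks with binding makes a strong candidate, although the motif is degenerate. Identical sequence points towards RegA activity or other regulators.

For the committee, bring the scatterplot, the breakdown of unshared peaks and two or three browser examples. You can reasonably say that the strains share at least 52 sites and that you have candidate differences under evaluation. If time is short, prioritize the coverage check and browser review.

Then propose ChIP-qPCR and expression measurements for the best candidates, ideally with regA deletions and promoter swaps. Phosphorylation affects binding differently between regulators, so check RegA with a Phos-tag Western on cold, unboiled extracts of both strains, and if they differ, test those sites in a regB kinase mutant. Those would establish a regulatory difference, while calling it adaptation would take fitness evidence or a consistent pattern across more isolates. The lab strain may also be the one that changed during domestication.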